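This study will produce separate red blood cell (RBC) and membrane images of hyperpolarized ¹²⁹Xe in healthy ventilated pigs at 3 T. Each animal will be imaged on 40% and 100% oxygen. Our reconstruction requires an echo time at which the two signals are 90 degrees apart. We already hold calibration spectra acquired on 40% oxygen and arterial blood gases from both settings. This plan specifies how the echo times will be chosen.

The two signals drift apart in phase because they precess at different frequencies. Ignoring phase gained during excitation, they reach 90 degrees at t = 1/(4Δf), where Δf is their separation in hertz.

Reusing one echo time would assume that this separation stops changing once hemoglobin is saturated. However, the pig RBC shift decreases with oxygenation, unlike the human shift, and apparently continues decreasing in hyperoxia. The membrane resonance holds near 197 ppm.

We will therefore estimate separation from arterial oxygen pressure as 11.8 − 0.01 × (PaO₂ − 180) ppm, within about 180 to 390 mmHg. At roughly 35 Hz per ppm, the idealized time lengthens from about 0.6 to 0.7 ms. Keeping the shorter time would leave the signals around 15 degrees short and mix the images.

Because the slope is provisional, final timing will come from a fresh spectrum and blood gas after 20 minutes at each setting, at matched inflation. Starting values for fitting will come from our own pig spectra, since human bounds can exclude the RBC peak.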